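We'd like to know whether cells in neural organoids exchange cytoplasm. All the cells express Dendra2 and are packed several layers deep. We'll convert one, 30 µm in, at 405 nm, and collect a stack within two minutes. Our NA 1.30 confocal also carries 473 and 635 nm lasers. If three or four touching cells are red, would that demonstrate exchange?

Cell division is the usual objection, but two minutes is too short to produce that cluster.

My concern is that the light delivering your tracer also crosses the supposed recipients. A beam that can activate material unaided can do so outside its focal plane, creating apparent spread where nothing has moved. I suspect your violet light would directly convert overlying and underlying cells, mimicking exchange.

Use blue-plus-red primed conversion, for which your confocal needs no added beam-separating optics. In gels it gives an axial width near 4–8 µm, probably because conversion depends on the beams overlapping. Scan inside the soma with both lines at once, at 2 µs per pixel, using 2–4 µW of 473 nm and 1–2 mW of 635 nm.

Organoids scatter light, so validate this at the same depth with Dendra2 anchored to histones, which should stay in its own nucleus. Side views should show a single red nucleus before you interpret red neighbours as exchange.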